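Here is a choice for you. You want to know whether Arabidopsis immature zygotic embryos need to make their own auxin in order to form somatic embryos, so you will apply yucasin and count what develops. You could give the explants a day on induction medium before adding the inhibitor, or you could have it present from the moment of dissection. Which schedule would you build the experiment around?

Every somatic embryo you count comes from tissue that did two things: it stayed alive, and it changed its developmental course. Failure at either step puts the same zero in your notebook.

So build around the one-day wait. I know that treating immediately sounds more rigorous. But do that with Columbia embryos at the bent-cotyledon stage, on B5, and they all die. Let them have that first day, and they survive well enough for you to ask your question. The timing is probably what kills them, though an excessive dose or a toxic stock could do it too.

That is why your first run should include both schedules, at the same dose, with a solvent control beside them. Use one batch, and move everything to fresh plates on day 1. Count the living at one week, then again when you count embryos. Should both treated groups die, go down in dose or make new stock. Should all groups live, you can skip the wait at that dose. And when only the immediately treated group dies, keep the wait and compare those survivors with your control.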